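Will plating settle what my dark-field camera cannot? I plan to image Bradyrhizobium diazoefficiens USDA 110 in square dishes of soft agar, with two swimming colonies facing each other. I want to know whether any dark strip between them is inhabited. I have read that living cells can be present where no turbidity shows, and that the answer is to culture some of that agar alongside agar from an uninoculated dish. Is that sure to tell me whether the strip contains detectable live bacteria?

Yes, that comparison tells you whether the sampled agar holds viable cells at a detectable level. A lack of turbidity cannot tell you that. When this strain grows four colonies to a plate in 0.35% agar, the clear centre contains about 10⁸ CFU/ml and the strips between neighbours contain more. Expect inhabitants in your strip, although a two-colony layout needs its own number.

Use a fresh tip and avoid the cloudy flanks. I would begin with drop plating: put 100 µl of agar into 900 µl of sterile water, vortex for 30 seconds, shake for 10 minutes and vortex for 30 seconds again. Spot 20 µl in triplicate from total dilutions of 10⁻² to 10⁻⁶, going further if drops are crowded. Read them on day five, using CFU/ml = mean count ÷ (0.02 ml × total dilution). Spike another agar sample with known cells to measure recovery.

For a count well above the blank, image fluorescently tagged cells in place to exclude carryover. Call the strip empty, within your detection limit, only with blank-level counts and good recovery.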